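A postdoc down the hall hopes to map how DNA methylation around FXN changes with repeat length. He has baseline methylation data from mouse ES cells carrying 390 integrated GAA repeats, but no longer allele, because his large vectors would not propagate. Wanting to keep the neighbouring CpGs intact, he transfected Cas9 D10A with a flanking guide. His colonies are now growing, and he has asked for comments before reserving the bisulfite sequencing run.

The sequencing reservation is premature, because these plates may contain no longer alleles. Nick-driven growth is a feature of C9orf72 that cannot be assumed for FXN. His better prospect is a double-strand break, after which most tracts hold their size and a few percent lengthen by a hundred or two hundred units.

He should electroporate two million cells with 120 pmol of wild-type Cas9 precomplexed with 230 pmol of a guide cutting about 15 bp from the tract. Ten days later he should pick 200–300 colonies, compare their PCR products with the parent's, and verify larger ones by long-read sequencing.

His concern for the flanks is reasonable, since cutting commonly leaves small indels. He can handle it by sequencing both sides and including cut siblings of unchanged length in the methylation analysis. These help separate the effect of the scar from that of added repeats.

This advice rests on few observations, and findings across laboratories are mixed. Sizing his nicked colonies alongside cut and untreated ones will show whether it applies.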